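Seeing malaria parasites tolerate more fosmidomycin in human plasma, a hasty reader might decide that the drug inhibits its target poorly there. In fact, it blocks isoprenoid synthesis while the parasites scavenge a substitute lipid, probably geranylgeraniol.

Similarly, bacteria stripped of a restriction–modification locus may still reject foreign DNA, because the deletion can release a previously silent nuclease. In each case, a successful intervention is hidden by something else sustaining the result.

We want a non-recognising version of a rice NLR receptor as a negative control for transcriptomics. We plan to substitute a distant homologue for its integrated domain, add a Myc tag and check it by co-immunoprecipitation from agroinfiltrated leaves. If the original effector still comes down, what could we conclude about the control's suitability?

The parts match as follows.

- The domain swap is the intervention, like the drug or locus deletion.
- The effector band is the endpoint, like growth or DNA rejection.
- The retained receptor offers the alternative, like scavenging or the second nuclease.

The band alone would therefore say little about suitability. The original effector can stay associated through the rest of an NLR despite no detectable binding to the purified replacement and no immune response. We might discard a perfectly good control.

Unlike plasma lipids, the alternative here is part of the protein under study, so we test it on its own. Include a domain-deleted receptor in the initial pull-down, alongside the wild type and chimera. A band in that lane shows that association needs no integrated domain. Check the purified replacement by gel filtration, then let activation decide. With the helper NLR present and both receptors accumulating, accept the control if the effector causes cell death with the wild type and none with the chimera.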